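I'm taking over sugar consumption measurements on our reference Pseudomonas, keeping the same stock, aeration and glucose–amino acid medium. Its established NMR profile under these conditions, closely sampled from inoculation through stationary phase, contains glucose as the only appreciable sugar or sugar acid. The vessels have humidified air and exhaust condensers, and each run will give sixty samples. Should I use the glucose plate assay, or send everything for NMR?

Evaporation could distort the concentrations, but humidified air and condensers take care of that. I do notice that I'd be defining uptake by what is no longer detected. That resembles calling all sequencing reads that don't match a host bacterial, when host repeats pad the count.

For such padding to occur here, glucose would have to remain in the medium in another form. Pseudomonas and Burkholderia can indeed leave much of it as gluconate, and a missing glucose dehydrogenase annotation wouldn't reassure me. But gluconate and 2-ketogluconate are sugar acids, and this culture's profile has no appreciable amount of either. It covers the whole growth curve under my conditions, so a passing peak would show.

Glucose loss is therefore a reasonable estimate of uptake. I'll use the plate assay and multiply the decrease by six for sugar carbon consumed.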